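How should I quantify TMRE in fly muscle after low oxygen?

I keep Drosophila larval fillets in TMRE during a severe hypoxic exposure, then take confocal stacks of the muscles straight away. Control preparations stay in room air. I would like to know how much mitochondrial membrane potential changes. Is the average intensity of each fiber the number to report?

Best answer: First inspect your slices for compact bright spots. In hypoxic worm muscle, even wild type, TMRE stains mitochondrial protein aggregates as well as polarized mitochondria, so averaging can conceal depolarization. That evidence may not extend to flies, so skip exclusion if spots are absent.

If they are present, outline the mitochondria, including dim ones. Detect spots using identical settings in both groups, enlarge them by one optical resolution width, and remove them. Report each larva's remaining background-subtracted median relative to same-day controls, and count spots separately. Check against an aggregate marker, because polarized fragments can look similar.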